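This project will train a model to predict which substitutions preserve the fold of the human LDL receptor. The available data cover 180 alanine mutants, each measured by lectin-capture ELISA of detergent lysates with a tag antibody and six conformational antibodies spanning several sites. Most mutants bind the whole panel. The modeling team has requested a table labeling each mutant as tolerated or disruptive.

Withhold the "tolerated" labels until the ELISA-positive mutants have also been tested by flow cytometry of fixed, permeabilized cells. Captured lysate can make a sensitive region appear permissive, and the model would learn that error.

We will run the full library in both formats, scoring binding as 100 × (mutant − mock)/(wild type − mock). Adequately expressed mutants will be flagged wherever all six antibodies score under 50%. Concordant results will supply the training labels. Reproducibly discordant mutants will be marked format-dependent and held out pending a surface delivery assay.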